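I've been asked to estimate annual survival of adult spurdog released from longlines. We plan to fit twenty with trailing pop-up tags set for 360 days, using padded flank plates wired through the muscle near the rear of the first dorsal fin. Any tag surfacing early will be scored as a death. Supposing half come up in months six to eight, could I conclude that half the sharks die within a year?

My scoring assumes that a thin fastening will stay put in soft material while something tugs on it all year. But a small, persistent load on a narrow bearing surface can work it slowly through living tissue, so an attachment can seem sound for months and still let go.

Here the fastenings are the two wires, and the muscle around them is thin. In spurdog they do migrate out at this site, probably under the tag's drag, and tags can be shed after about six or seven months. I would be counting swimming sharks as dead and overestimating mortality.

So I'll move the plates forward until the front wire can cross the cartilage at the base of the first dorsal spine. The evidence is limited, but that anchor can last a year. There's no established depth, so I need to dissect a similarly sized carcass first. The front hollow needle goes from flank to flank just where the spine starts, missing the hard spine and the vertebral column, and the rear one runs parallel through muscle, one hole spacing behind.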